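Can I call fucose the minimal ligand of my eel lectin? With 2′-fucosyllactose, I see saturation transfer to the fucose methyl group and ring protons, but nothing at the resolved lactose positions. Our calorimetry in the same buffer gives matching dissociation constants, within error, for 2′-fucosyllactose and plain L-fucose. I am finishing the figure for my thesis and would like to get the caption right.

Your calorimetry shows that fucose alone binds as well as the trisaccharide, and that settles it. Terminal-only signals are risky when they are the sole evidence for trimming a glycan, since the next sugar can supply necessary binding energy while appearing silent. In your case, removing the lactose costs no measurable affinity, so it hides no such requirement. Go ahead with the usual epitope figure, marking overlapped protons as undetermined. Say in the caption that fucose is sufficient for binding, and quote both dissociation constants.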